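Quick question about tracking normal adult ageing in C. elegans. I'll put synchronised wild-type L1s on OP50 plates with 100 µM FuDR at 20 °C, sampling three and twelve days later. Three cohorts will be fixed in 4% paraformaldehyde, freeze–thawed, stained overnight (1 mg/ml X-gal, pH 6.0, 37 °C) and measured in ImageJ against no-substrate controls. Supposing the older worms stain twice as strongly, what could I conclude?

Suppose all three cohorts agree and the no-substrate controls are clear, yet the conclusion about ageing is wrong. Those controls only show that the colour needs X-gal. They cannot tell you whether the animals ever became normal adults, which takes us back to the first plating.

FuDR inhibits thymidylate synthase and therefore DNA synthesis. It is normally added at late L4 or young adulthood, when somatic divisions are essentially finished, to prevent progeny. An L1 still needs many divisions to build its gonad, vulva, hypodermis and ventral nerve cord, and its intestinal nuclei must also divide and endoreplicate. At 100 µM, a full sterilising dose, interference with these events is the expected outcome. You are likely to get stunted, arrested or malformed, sterile animals. Your day-three sample would not be normal young adults, and your day-twelve sample would be survivors of prolonged drug exposure begun during development. Every cohort and control would share that defect.

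The stain could also differ because body thickness, cuticle permeability or gut bacteria change over those nine days. These could contribute appreciably to a twofold difference, but correcting for them would not rescue the comparison, because the animals themselves are the wrong ones for your question.

You could conclude only that worms exposed to FuDR from L1 stain twice as strongly after twelve days as after three. You could not attribute that to normal adult ageing. Grow the L1s without drug to late L4, roughly two days at 20 °C, then move them onto FuDR and count age from the first day of adulthood. Confirm normal size and anatomy at the first sampling, and include a drug-free cohort, transferred away from its progeny, to check that the increase also occurs without FuDR.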